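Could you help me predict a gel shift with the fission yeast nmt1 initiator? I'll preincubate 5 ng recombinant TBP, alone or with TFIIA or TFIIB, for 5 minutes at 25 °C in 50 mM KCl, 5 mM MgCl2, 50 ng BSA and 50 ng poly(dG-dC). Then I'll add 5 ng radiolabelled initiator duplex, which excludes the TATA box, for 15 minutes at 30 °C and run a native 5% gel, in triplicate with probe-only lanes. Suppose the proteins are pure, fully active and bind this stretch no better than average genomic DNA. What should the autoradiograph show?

You should see a strong free-probe band in every lane, with no convincing shifted band for TBP alone or with TFIIA or TFIIB. A long exposure might reveal a faint smear.

TBP does have some affinity for any DNA, so could that alone produce a shift resembling initiator recognition? It would need a protein concentration approaching the nonspecific dissociation constant, and a complex that survives electrophoresis. Assuming a 20 μl reaction, 5 ng of TBP is roughly 10 nM, whereas its nonspecific binding is roughly in the micromolar range. Only a small fraction of the probe should be occupied, and such weak complexes tend to separate during the run. The tenfold mass excess of poly(dG-dC), added first, reduces that fraction further.

TFIIA and TFIIB stabilise TBP that is properly seated on a bent, TATA-like site. Your duplex offers no preferred site, so they should have little to stabilise, and all three replicates should look essentially like the probe-only lanes.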